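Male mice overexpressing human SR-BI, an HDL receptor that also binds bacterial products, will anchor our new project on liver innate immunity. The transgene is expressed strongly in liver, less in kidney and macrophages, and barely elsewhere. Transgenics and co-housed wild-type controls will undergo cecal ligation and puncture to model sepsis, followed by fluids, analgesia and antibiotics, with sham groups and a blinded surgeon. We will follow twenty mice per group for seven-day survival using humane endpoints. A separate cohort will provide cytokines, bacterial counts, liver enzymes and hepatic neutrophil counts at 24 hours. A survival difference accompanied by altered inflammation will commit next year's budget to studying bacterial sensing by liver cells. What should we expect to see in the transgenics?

Extra SR-BI on liver cells could increase uptake of bacterial products, either improving clearance or amplifying local inflammatory signalling. Expression in macrophages and kidney might contribute too, although the lower levels there make these less likely to dominate. Differences in gut flora or surgical severity could also alter survival, but co-housing and a blinded surgeon limit both, and antibiotics and analgesia are common to the two genotypes.

The receptor's ordinary role is more troublesome. Hepatic SR-BI removes cholesteryl esters from HDL, and strong overexpression sharply lowers circulating HDL. Mice carry most of their plasma cholesterol in that fraction, so the transgenics will probably enter surgery with little of it. HDL binds and neutralises endotoxin, and its loss could increase inflammation without any change in how liver cells sense bacteria.

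HDL also supplies the adrenal cortex with cholesterol for corticosterone synthesis. The transgene is barely expressed outside liver, kidney and macrophages, so the adrenals gain no extra uptake capacity while the liver drains their supply. Resting hormone output may be adequate, leaving shams looking normal, yet the surge needed during sepsis may fail. Too little corticosterone permits excessive cytokine production and weakens vascular tone. Fluids and antibiotics would not replace the hormone, and none of the planned measurements would identify its absence. Higher mortality with altered inflammation could thus meet the funding criterion for an endocrine reason.

The most likely result is worse survival in the transgenics, with low HDL, a blunted corticosterone response and disturbed inflammation, even if bacterial counts are similar or lower. Confidence is high for low HDL and moderate for the adrenal and survival effects. Two additions would guard against misreading this. Measure HDL cholesterol and corticosterone at baseline and in the first hours after surgery, at matched times of day, and include a corticosterone replacement arm with vehicle controls in both genotypes. Until those results are available, a survival difference should not commit the budget to hepatic bacterial sensing.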